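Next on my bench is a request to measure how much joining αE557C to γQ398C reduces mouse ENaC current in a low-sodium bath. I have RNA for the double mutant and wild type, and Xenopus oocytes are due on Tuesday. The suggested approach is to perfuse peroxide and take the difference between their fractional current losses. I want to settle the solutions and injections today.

That subtraction won't isolate linking. In this system, αE557C alone makes peroxide substantially more inhibitory, and the current does not recover in DTT. I'd be counting a one-cysteine effect as part of my answer.

Brief copper largely avoids this for my exact pair. It spares wild type and both singles while cutting the double's current by about half, and DTT reverses the cut. The size in my bath is what I'll measure.

So I need αE557C and γQ398C separately as well. After a steady baseline at −100 mV, each construct gets 1 µM copper sulfate for 40 seconds, a wash, fresh 10 mM DTT for 1 minute and finally 10 µM amiloride. I'll compare after/before ratios of amiloride-sensitive current, looking for loss confined to the double that outlasts the wash and lifts with DTT.

My figure will say “copper-induced linking,” since copper may join only some channels or bridge the cysteines itself. On Tuesday I'll inject all four constructs, and I'll put copper in the line intended for peroxide.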